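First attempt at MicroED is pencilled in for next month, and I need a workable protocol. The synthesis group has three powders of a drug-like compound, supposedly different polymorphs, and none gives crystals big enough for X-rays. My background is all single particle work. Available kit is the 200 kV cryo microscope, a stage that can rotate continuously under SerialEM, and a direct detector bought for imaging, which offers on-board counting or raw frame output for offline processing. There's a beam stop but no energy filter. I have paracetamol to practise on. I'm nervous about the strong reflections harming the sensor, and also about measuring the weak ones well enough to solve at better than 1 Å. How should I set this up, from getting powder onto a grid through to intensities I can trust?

Use continuous rotation with a very weak parallel beam, and save raw frames. Counting helps weak reflections but undercounts strong ones, normally well before the sensor is at risk, and raw frames let you compare counted and integrated intensities.

1. Ask the manufacturer for diffraction exposure limits. The direct beam is the main hazard, so centre it behind the stop with the camera retracted, rechecking after any optics change.

2. Crush the powder gently between slides, dust it onto continuous carbon and tap off the excess. Avoid solvents and hard grinding, which can change the polymorph. Cool the grid and choose isolated crystals under about 300 nm thick.

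3. Choose a camera length that puts 0.8 Å inside the detector edge, calibrating distance and distortion with aluminium or gold rings.

4. Set eucentric height for each crystal. Start at 0.01 e/Å²/s and 1° per second over 120°, totalling 1.2 e/Å², and sum frames into 0.5° wedges. Verify the rotation speed and that recording has no gaps.

5. On paracetamol, repeat a short sweep at a quarter of the flux. Strong and weak reflections should scale alike. Counting needs peaks below roughly one electron per pixel per 20 to 30 raw frames, so dim the beam and rotate more slowly if necessary. If strong spots still undercount, integrate the unsaturated raw frames. On-board counting is fine if it passes this test.

6. Process in DIALS or XDS, merging five to ten crystals with matching cells. Aim for over 90% completeness and outer shell CC1/2 above 0.3. If indexing fails, check the rotation axis and direction first.

7. Solve with SHELXT, or SHELXD if that stalls, and refine in SHELXL with electron scattering factors. An R1 of 15 to 25% is normal, largely because of dynamical scattering, and you can manage without a filter.

Solve paracetamol first, then compare each unknown's calculated pattern with powder X-ray data to confirm that your crystals represent the bulk.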